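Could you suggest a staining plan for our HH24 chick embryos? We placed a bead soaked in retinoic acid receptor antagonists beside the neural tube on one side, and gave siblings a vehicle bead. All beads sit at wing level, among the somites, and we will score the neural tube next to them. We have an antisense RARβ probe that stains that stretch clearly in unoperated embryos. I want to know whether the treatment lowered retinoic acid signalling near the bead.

Use your RARβ probe. RARβ can mislead in the late chick tailbud, where it stains weakly despite active signalling and Crabp2 is the better readout. You are scoring neural tube flanked by somites, where RARβ is a useful reporter and your normal embryos give a clear signal. The standard experiment will answer your question.

1. Collect antagonist and vehicle embryos after the same exposure time. Confirm their stages and record the bead positions. Before staining, exclude any with a displaced bead or a damaged neural tube.
2. Fix overnight in 4% paraformaldehyde at 4 °C, then dehydrate into methanol.
3. Rehydrate and run your usual in situ hybridisation with one batch of RARβ probe. Trim the embryos to the wing-level trunk to help the reagents penetrate, and permeabilise both groups equally. Include a sense probe control to show background.
4. Develop all specimens together. Stop the reactions at the same time, when the vehicle controls are clear but not saturated, because overdevelopment can hide a partial reduction.
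5. Cut transverse sections of equal thickness through the bead site and a short distance ahead of and behind it.
6. Code the slides so that the scorer does not know the treatment. Compare the bead side with the opposite side, and then with the same level in vehicle embryos. The vehicle comparison matters most, since surgery can affect staining and the antagonists may spread across the midline.
7. Report how many embryos in each group show reduced, unchanged or increased staining, counting each embryo once.

Weaker RARβ in intact neural tube beside antagonist beads, with normal staining beside vehicle beads, supports a local fall in retinoic acid signalling. Describe the change qualitatively, because stain intensity does not give a concentration. You do not need to make another probe for this experiment.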